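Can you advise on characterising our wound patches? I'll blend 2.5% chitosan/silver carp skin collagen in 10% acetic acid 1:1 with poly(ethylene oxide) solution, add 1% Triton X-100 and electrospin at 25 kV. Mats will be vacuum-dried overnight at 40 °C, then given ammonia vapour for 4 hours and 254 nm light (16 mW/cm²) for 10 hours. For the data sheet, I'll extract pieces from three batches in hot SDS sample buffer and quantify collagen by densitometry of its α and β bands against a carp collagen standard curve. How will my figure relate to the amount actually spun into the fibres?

Your gel will count only collagen that both dissolves and still migrates as intact α chains or β dimers, so the question is how much remains in that form after processing.

The ultraviolet step is the main concern. At 16 mW/cm² for 36,000 seconds, you deliver about 580 J/cm², or roughly 1.2 millimoles of photons per cm². A mat holding roughly 1 mg of collagen per cm² contains only about 10 nanomoles of α chains in that area. That is around 100,000 incident photons per chain, so even 1% absorption gives about a thousand each, while a single backbone break or a couple of crosslinks can remove a chain from your bands. Fragments will smear or run off, and crosslinked material will stay in the mat or the well. Hot SDS and reducing agent cannot reverse either change, and your standard will have suffered neither. Shielding may spare some deeper fibres, but is unlikely to rescue recovery from a thin mat.

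The other steps matter much less. Ammonia vapour mainly neutralises residual acid and chitosan, with little peptide hydrolysis expected in four hours, although insoluble chitosan may trap some protein. Unfolding during spinning or drying is harmless to this assay because you denature the sample anyway.

Your figure will therefore probably fall far below the amount spun in, and the bands may be faint or absent even though the collagen-derived material is still there. For the data sheet, acid-hydrolyse weighed pieces and measure hydroxyproline, calibrating against the same carp collagen with a chitosan/PEO blank and a spike recovery check. Running equal pieces on a gel before treatment, after ammonia and after irradiation will show where recovery falls, but report that result only as extractable intact collagen.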